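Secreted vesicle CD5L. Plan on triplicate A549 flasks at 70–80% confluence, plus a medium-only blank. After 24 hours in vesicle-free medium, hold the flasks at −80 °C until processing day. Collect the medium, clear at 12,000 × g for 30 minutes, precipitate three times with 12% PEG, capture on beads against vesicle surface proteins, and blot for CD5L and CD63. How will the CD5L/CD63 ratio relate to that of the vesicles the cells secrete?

The flasks go into the freezer with the medium still on the cells. Freezing and thawing without cryoprotectant will rupture most of the monolayer, so the medium collected on processing day will be conditioned medium mixed with cell lysate.

The amount matters. Vesicles released over 24 hours carry only a small fraction of the protein held in the cells, so even partial lysis could rival or overwhelm them. Broken cells release endosomal vesicles that were never secreted, along with membrane fragments that reseal into small particles. Late endosomes and lysosomes are rich in CD63, and any CD5L in the secretory pathway or cytosol would be released too.

The purification will not reliably separate these from secreted vesicles. The 12,000 × g spin removes nuclei and large debris but leaves small membranes. PEG precipitates those along with the vesicles, however often it is repeated. The beads then capture any particle bearing the target surface proteins, including unsecreted intraluminal vesicles. The medium-only blank contains no cells and cannot reveal this contamination, while all three replicates will share it and may agree well.

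The measured CD5L/CD63 ratio therefore cannot be taken as that of secreted vesicles. Extra CD63 would lower it, and cell-derived CD5L trapped in or stuck to particles would raise it, so neither the direction nor a correction can be predicted. Even a clear CD5L band would not establish that it is secreted cargo.

Instead, collect the medium from live cells at 24 hours and record their viability. Spin at about 300 × g, then 2,000 × g and 12,000 × g, and freeze only the cleared supernatant. Blot for calnexin alongside CD5L and CD63, with cell lysate as a positive control. If the flasks have already been frozen, start fresh cultures.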